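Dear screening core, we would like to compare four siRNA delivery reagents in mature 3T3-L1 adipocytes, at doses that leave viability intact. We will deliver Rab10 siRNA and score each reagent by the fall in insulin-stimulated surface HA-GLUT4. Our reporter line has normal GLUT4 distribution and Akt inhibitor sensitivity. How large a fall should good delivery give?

Toxicity is the usual confounder, but your doses take care of that.

You are, however, grading a procedure by a downstream indicator whose response to that procedure is unestablished. When such an indicator stays still, success and failure look identical. Here excellent delivery might give only a slight fall in HA, and you would reject a good reagent.

We can't promise a size. A tagged GLUT4 that is normal in expression, location and drug response can remain mostly indifferent to knockdowns that affect endogenous GLUT4. The evidence comes from a single line, with no established mechanism.

Please score delivery by Rab10 immunoblot. If you also want the reporter as a functional readout, send both it and its parental line. We will compare about ten regulator knockdowns, with surface transferrin receptor as a second, endogenous cargo, looking for matching responses between lines. Meanwhile, repeat any HA-negative condition on endogenous surface GLUT4 in parental cells before calling it ineffective.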